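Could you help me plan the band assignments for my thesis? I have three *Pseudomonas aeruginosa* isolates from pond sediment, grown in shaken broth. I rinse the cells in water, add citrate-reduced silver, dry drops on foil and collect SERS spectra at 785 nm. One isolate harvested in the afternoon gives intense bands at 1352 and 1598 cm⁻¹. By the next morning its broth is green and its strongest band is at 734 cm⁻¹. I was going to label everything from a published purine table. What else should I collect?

Treat pyocyanin as a candidate for the afternoon spectrum before using that table. Washing clears the broth, but drying appears to release whatever the cells contained at harvest. Pigment can thus dominate late exponential cells and be insignificant in cells from a green overnight flask.

1. Start each isolate at optical density 0.15. Harvest in early exponential, late exponential and stationary phase, roughly 3, 6 and 24 hours, checking against your growth curves.
2. Adjust every harvest to optical density 0.3 and confirm by plating. A severalfold density difference can change the pattern, probably through competition for silver sites, and normalising intensity will not fix it.
3. Wash the cells from 1 mL three times in water, mix with 80 µL of colloid, and dry 10 µL drops on foil for 90–180 minutes.
4. Measure the dried ring with a spot around 60 µm wide, or average many positions.
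5. Make the assignment by comparing whole patterns with pyocyanin and nucleobase standards on your own colloid. This is the decisive step. Expect pyocyanin near 1350, 1560 and 1600 cm⁻¹, and guanine-, adenine- and uracil-related bands near 663, 735 and 799 cm⁻¹.
6. Measure blank colloid, sterile medium and the filtered final wash, because leftover medium can mimic bacterial bands. Also test supernatant from cells mixed with colloid but never dried. Bands that appear only with dried cells support release during drying.
7. Collect triplicates on three separate days, then choose a harvest time that reliably shows the features you need. Late exponential phase is often the most consistent, though there are exceptions.

Assign each isolate separately, as the other two may give nucleobase bands throughout. The evidence comes from one laboratory, and the pigment's intracellular origin is inferred, so word that explanation cautiously. Recheck the timing if you change medium or inoculum.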